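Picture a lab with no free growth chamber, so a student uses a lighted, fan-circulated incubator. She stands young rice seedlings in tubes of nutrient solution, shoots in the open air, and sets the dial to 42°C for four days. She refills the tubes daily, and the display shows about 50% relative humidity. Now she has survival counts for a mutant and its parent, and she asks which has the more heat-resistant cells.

A quick answer would credit the survivor with tougher cells when it may simply have dried more slowly. Full tubes don't guarantee wet shoots. When leaves lose water faster than roots deliver it, days of heat can kill by dehydration. That is why nearly saturated air can save seedlings even though it suppresses evaporative cooling.

First, work out the vapor pressure deficit in kilopascals: 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), with T in Celsius. Her incubator gives about 4.1, which is very drying air.

Second, and this matters most, heat both genotypes at moderate and near-saturated humidity. Clear humidified boxes can serve, provided their air temperature matches. Keep refilling the tubes. Pilot three and four days, because you learn nothing if everything lives or dies. Then run three independent experiments, with about fifty seedlings per group, and score after about ten days of recovery.

Third, follow the water. Weigh leaves fresh, again after an overnight soak for turgid weight, and again after drying. Relative water content is 100 × (fresh − dry)/(turgid − dry). Sample for at least 36 hours, since differences may take a day to emerge. Measure stomatal conductance and density too.

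Fourth, compare the gaps. If the genotypes draw closer in saturated air, water loss is implicated. Any remaining gap suggests further protection, perhaps faster heat shock protein induction, which you should check within the first half hour of heating.

Fifth, log leaf and solution temperatures. If plants in drier air are no hotter, yet lose water and die more often, dehydration probably outweighs cooling.

The evidence here is narrow, covering one sensitive japonica cultivar and its mutant without leaf temperatures, so she needs those checks. And don't assume the same direction for brief shocks, field crops, or flowering plants.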